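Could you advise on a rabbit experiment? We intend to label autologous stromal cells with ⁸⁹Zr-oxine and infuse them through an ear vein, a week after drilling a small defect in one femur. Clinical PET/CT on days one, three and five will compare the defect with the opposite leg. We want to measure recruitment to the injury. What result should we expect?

You will be identifying something by a mark that it has had days to pass on. Whatever receives a transferable mark gets mistaken for its original bearer. Immunologists meet this when natural killer cells pick up a T cell surface protein during contact, and are then discarded from the count as T cells.

Your recipient would be bone. In mice, dying cells give up their zirconium, and the skeleton collects it from the circulation. I suspect that rabbits will behave similarly, so both femurs may brighten without any recruitment. Healing bone might collect more, in which case subtracting the opposite leg would still leave false homing.

Giving free ⁸⁹Zr to injured rabbits would test that suspicion, but would leave your cell images just as contaminated. For that, try deferoxamine, which largely clears the released metal in mice without evidently unloading live cells. The mouse schedule is 50 mg/kg intramuscularly, beginning 30 minutes before infusion and repeated three times daily through imaging. Agree a rabbit dose with your veterinarian, then pilot it against unchelated animals, checking tolerance and healing. Background should drop, while signal from recruited cells should remain.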